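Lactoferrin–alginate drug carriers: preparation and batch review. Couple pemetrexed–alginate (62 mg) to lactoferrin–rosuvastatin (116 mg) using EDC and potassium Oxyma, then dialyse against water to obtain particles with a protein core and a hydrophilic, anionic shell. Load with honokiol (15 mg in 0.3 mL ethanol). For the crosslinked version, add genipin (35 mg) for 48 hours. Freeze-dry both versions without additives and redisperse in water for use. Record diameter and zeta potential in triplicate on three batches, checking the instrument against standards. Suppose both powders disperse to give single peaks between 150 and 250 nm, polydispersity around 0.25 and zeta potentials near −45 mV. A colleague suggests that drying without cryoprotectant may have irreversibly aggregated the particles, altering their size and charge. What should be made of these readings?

Freezing can force unprotected particles together, but these measurements were made after drying and redispersion, so they test that possibility directly. Light scattering is strongly weighted towards large particles, and substantial aggregation would show as much larger diameters, a second peak or high polydispersity. None appears. The hydrated, strongly charged alginate shell also favours redispersion, and −45 mV is consistent with it remaining on the outside. A small shift from the undried size is possible, but the redispersed material is what will be used.

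Accept the readings. Both versions redisperse as reasonably uniform, electrostatically stabilised nanoparticles of 150 to 250 nm, and these results give no reason to add cryoprotectant.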